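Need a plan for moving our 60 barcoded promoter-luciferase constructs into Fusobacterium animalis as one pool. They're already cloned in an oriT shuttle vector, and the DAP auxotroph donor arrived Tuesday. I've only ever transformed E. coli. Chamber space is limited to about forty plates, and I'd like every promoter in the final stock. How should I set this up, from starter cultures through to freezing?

Pilot one construct first, since yield sets the scale. Aim for 3,000 transconjugants, about 50 per promoter, which could take 30 to 300 billion untreated recipients. Ethanol pretreatment can raise efficiency severalfold, but may not suit every strain, so pilot with and without it and compare total colonies.

- Transform the donor with each construct separately, grow overnight with antibiotic and 0.3 mM DAP, and pool equally by OD.
- Start the recipient two days ahead, and prereduce plates overnight.
- Grow both to mid-log. If ethanol helped, give only the recipient 15 minutes in 12% (vol/vol).
- Wash both, mix 1:1, and spot concentrated cells on four DAP blood plates. Mate anaerobically overnight at 37°C.
- Spread on 30 selective plates without DAP (5 µg/ml thiamphenicol for catP), keeping six for counts and single-parent controls.
- After three to five days, scrape, mix and freeze aliquots in 20% glycerol at −80°C, skipping outgrowth to limit skew.

Sequence barcodes from both pools, then mate missing constructs individually. If yields are low, accumulate several batches.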